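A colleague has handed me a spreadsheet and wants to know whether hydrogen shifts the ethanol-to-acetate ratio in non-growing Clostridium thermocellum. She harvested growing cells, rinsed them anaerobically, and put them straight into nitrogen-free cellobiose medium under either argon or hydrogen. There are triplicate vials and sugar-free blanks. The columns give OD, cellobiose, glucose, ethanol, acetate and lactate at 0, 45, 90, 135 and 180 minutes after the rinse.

These numbers come from cells that made their enzymes while growing and then carried on fermenting without the nitrogen needed to multiply. The products reflect non-growing metabolism for as long as that machinery stays active. In this organism it falters after roughly a day without nitrogen, perhaps for lack of ammonium as an enzyme activator, and about half the sugar can go unused. A multiday experiment would therefore call for low sulfur with urea retained.

Her last sample was taken three hours after the rinse, so that late failure doesn't come into it. I can analyze the sheet as it stands.

I'll confirm that OD is steady, subtract starting concentrations, and correct the products using the blanks. Then I'll divide ethanol formed by acetate formed for each vial and compare the gases at matching times, showing the spread among replicates. I'll check lactate too, in case carbon moved there. For yields, my denominator will be moles of cellobiose used, less half the moles of glucose released. I'll describe the results as three-hour measurements on nitrogen-free suspensions.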